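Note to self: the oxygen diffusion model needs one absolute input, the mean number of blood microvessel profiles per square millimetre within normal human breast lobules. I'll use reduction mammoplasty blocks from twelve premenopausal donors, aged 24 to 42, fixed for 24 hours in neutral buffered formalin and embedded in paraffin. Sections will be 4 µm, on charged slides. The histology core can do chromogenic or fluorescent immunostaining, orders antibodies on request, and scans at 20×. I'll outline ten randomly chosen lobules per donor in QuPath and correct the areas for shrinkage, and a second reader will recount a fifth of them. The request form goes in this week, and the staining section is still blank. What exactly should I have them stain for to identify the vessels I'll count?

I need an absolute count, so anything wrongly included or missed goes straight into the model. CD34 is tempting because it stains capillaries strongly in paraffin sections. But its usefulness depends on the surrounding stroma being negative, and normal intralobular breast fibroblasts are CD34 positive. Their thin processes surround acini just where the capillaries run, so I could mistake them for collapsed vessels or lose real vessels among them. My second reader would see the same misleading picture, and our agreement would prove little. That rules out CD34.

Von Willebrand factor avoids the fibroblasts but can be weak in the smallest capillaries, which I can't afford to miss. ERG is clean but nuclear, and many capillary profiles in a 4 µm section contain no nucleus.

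What would justify trusting CD31 here? Its reputation for vessel counting rests largely on tumours, and endothelium varies with tissue, vessel size and disease. That makes its coverage of normal lobules an assumption, although it gives me no particular reason to expect failure. The rest is an empirical matter that I couldn't reason out. In sections of normal breast, lobular capillaries are often CD36 positive with no detectable CD31, even though carcinoma vessels and larger normal vessels stain well for CD31. The missed capillaries can be the majority, and adding von Willebrand factor doesn't recover them. Not every laboratory finds this, so I need a stain that works either way.

I'll put CD36 and CD31 double immunofluorescence with DAPI on the form, with thresholds set on a section lacking primaries to allow for autofluorescence. Both readers will count a vessel once if it carries either marker, including its pericytes in the same profile and leaving out adipocytes and plasma cells, which can stain for CD36 and CD31 respectively.

I'll have two donors stained first. In those I'll see how common profiles with only CD36 are, and verify that they hold red cells or join CD31-positive vessels, before the core stains the other ten.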